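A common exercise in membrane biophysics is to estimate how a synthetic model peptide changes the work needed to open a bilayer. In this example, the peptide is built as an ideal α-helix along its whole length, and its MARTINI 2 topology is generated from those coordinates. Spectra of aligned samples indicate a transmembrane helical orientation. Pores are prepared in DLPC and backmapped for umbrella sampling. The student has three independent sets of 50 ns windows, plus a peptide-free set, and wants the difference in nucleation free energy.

Before interpreting such windows, consider what they inherited. When a membrane-spanning peptide is modelled from a kinked crystal structure, the kink may become a flexible joint in the coarse-grained topology. Peptides can then enter the pore as long-lived U shapes, raising its free energy by tens of kJ/mol with no sign of poor convergence. That situation calls for a fresh, fully helical preparation.

Here the topology came from an ideal helix. Its restraints already run the length of the chain, in agreement with the spectra, so the ordinary analysis applies.

Discard the first 10 ns of each window and combine the remainder by weighted histogram analysis. Set each profile to zero at the flat membrane, then subtract the peptide-free nucleation cost from the cost with peptides. Report the mean difference and the spread among replicas.

Results from this kind of workflow are not uniform across laboratories, so make the routine checks on your own system. Inspect peptide shapes at both resolutions, confirm that tilt angles have levelled off, and look for flattening of the profile where peptides begin to line the pore.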